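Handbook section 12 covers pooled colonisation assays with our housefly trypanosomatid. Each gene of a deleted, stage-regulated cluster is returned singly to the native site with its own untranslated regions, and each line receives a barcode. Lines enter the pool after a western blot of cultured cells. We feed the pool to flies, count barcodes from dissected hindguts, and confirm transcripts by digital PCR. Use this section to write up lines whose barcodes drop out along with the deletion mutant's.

1. Record each dropout as "construct did not rescue, sufficiency unresolved." Regulation is largely post-transcriptional, so a line can pass the blot and the PCR yet lack detectable protein in flies.
2. Feed separate groups the dropout, wild type, the deletion and an intact whole-cluster add-back. Separate feeds are needed because staining cannot read barcodes. Preserve gene order and spacing, since a reassembled cluster may not rescue.
3. Dissect when wild type expresses the protein, including before the lines diverge if possible, because stalling can itself prevent expression.
4. Immunostain gut cells beside cultured add-back cells with identical settings, so that a failed stain is recognisable. Gut-derived deletion cells define background.
5. Assign stages by morphology, then compare intensity, location and positive fraction within each stage. The rescuing whole-cluster line shows what level is adequate.
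6. Write "insufficient alone" only if protein is normal and the whole cluster rescues. Absence from a normally expressing stage implicates the construct. If that stage never forms, absence could be cause or consequence.

Evidence for this failure comes from one Leishmania locus, so only staining will show whether our lines share it.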